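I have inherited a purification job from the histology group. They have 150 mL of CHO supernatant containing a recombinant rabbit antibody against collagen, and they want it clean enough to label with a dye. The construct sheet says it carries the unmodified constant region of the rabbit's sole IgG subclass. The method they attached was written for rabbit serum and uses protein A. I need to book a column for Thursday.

Can I borrow a serum method here? That goes wrong when serum contains several subclasses and the cloned one binds differently from the bulk, which may be why flying fox serum favours protein G while recombinant black flying fox IgG1 also purifies on protein A. Rabbits have only one IgG subclass, though, so the serum method was developed on the same kind of Fc that I have. I will book protein A, load the clarified supernatant, wash, elute with acid and neutralise straight away, then exchange into PBS for labelling.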